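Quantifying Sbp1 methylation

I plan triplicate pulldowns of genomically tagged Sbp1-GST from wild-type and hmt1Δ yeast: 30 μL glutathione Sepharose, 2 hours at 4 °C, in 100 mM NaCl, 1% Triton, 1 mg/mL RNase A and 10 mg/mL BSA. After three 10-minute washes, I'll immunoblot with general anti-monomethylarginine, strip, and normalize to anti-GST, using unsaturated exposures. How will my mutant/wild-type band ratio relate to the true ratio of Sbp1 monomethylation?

Let's write down what we calculate: methylarginine signal divided by GST signal in the mutant, over the same quantity in wild type. Both signals come from the same band, so differences in expression, bead recovery and loading cancel. Reasonably uniform losses during stripping cancel too, provided we compare samples on one membrane.

Now we ask whether another methylated protein could sit under our band, at roughly 60 kDa. Yeast has other methylated RNA-binding proteins in that region, and 100 mM salt is mild. However, their main route onto the beads is shared RNA, which this much RNase A should largely destroy. Triton, BSA and three long washes reduce nonspecific sticking. To shift our ratio appreciably, a survivor would have to co-migrate and supply a sizeable fraction of the signal from an enriched bait with its own arginine-rich RGG region. That is unlikely, and an untagged pulldown would confirm it.

Next we consider the antibody. It sees monomethylarginine, with some preference for neighbouring sequence, so our signal is a weighted sum over sites. That could matter for a subtle shift between sites, but here we are comparing the same protein with and without the major yeast arginine methyltransferase. We expect a large fall, which site preferences are unlikely to disguise.

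So our normalised band ratio should approximately track the true mutant/wild-type ratio of monomethylation per Sbp1 molecule, and we expect it to be well below one. We can run the plan as written, subtracting local background and reporting an upper bound if the mutant band is undetectable. The number describes relative monomethylation, without telling us the fraction of molecules modified or how much dimethylation they carry.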